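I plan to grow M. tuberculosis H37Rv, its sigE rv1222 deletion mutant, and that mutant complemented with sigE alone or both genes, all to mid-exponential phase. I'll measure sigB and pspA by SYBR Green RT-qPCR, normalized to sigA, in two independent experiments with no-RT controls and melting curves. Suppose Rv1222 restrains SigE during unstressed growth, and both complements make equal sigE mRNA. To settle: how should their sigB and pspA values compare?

The strain complemented with sigE alone should have higher sigB and pspA values than the strain complemented with both genes. The two-gene complement should be near wild type, provided it makes roughly native amounts of both proteins, and the uncomplemented mutant should be lowest. Some sigB signal will remain in the mutant because its transcription does not depend entirely on SigE.

Rv1222 (RseA) is an anti-sigma factor, so it acts on SigE protein, keeping it from joining core RNA polymerase. Equal sigE mRNA therefore does not mean equal SigE activity. With both genes restored, part of the SigE is held inactive. With sigE alone, more is free to transcribe sigB and the clgR operon, which includes pspA. The size of the increase depends on how much SigE is normally restrained, and it need not be the same for both targets.

Could the difference instead come from something about the strains or the assay that shifts every transcript? A general change in RNA yield, reverse transcription or overall transcription would also affect sigA and largely cancel in the ratio. To mimic the result, sigA would have to fall selectively in the sigE-only strain. That is unlikely in unstressed cultures harvested at the same growth phase, and equal sigE levels measured against sigA would argue against it further. Both complements also come from the same deletion parent, so they share any side effects of making that mutant. The no-RT controls and melting curves cover genomic DNA and spurious products.

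Higher sigB and pspA in the sigE-only complement, seen in both experiments, can therefore be read as SigE released from Rv1222 restraint.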